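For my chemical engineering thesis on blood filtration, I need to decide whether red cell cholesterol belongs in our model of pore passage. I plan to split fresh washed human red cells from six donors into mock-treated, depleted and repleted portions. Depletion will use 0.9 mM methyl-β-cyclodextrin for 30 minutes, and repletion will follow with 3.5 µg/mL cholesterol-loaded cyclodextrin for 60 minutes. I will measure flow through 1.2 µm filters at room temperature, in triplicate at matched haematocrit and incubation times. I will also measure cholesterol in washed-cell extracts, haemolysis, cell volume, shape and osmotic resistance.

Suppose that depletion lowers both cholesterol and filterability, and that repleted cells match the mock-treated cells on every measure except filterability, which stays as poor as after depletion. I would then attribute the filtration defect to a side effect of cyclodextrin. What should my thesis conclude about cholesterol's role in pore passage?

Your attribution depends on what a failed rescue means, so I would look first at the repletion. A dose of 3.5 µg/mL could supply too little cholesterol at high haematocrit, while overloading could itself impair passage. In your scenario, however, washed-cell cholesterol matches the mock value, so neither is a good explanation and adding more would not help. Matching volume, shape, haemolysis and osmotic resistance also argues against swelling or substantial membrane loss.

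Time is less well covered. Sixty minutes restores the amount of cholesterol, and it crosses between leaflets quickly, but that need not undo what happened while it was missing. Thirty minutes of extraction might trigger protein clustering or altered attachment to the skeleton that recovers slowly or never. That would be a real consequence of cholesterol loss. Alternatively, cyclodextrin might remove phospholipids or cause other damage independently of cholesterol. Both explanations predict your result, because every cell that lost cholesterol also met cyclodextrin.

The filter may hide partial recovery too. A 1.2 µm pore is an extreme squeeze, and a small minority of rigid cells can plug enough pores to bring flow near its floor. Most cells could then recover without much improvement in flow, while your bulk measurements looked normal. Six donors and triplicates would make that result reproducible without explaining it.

Lasting damage and plugging both remain possible, but before invoking either I would ask whether the cholesterol went back to where it was. An extract reports only the total. Cholesterol can cluster with other lipids within the plane of a membrane, and that arrangement could affect how a cell bends into a pore. If extraction disperses such domains and repletion fails to rebuild them, all your checks could pass while a cholesterol-dependent structure was still missing.

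I would therefore image live mock-treated, depleted and repleted cells from each donor with a non-lytic fluorescent cholesterol probe, at the filtration temperature. Count domains per cell and score the rim and centre separately, since their curvatures differ. Missing or misplaced domains would mean that the rescue was incomplete, though they would not prove the cause of poor flow. A restored pattern would make other damage more plausible.

For now, conclude that restoring total cholesterol did not restore filterability and that cholesterol's role remains open. Do not label the defect a side effect or exclude cholesterol on this evidence.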